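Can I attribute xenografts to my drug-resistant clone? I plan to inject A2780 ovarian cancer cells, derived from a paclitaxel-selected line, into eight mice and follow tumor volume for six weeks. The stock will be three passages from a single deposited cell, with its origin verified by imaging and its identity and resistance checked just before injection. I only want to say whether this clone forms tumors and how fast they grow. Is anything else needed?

Inject the verified stock and credit the tumors to that clone, just as you propose. Your imaging record of a single founder is what justifies the attribution.

People run into trouble when they select a population in bulk and put the whole thing into mice. Such a culture can show its selected trait for months and still include plenty of cells that genetically resemble the starting line. Those leftovers can supply nearly all the tumor growth. With that sort of material, you would need a distinguishing marker, scored in the injected batch and in every lesion, before saying which cells were responsible.

Everything in your syringe will descend from one cell, so no leftover parental cells can have come along. You are also keeping the expansion short and confirming resistance right before use. There is no carried-over second population for a marker to track.

Put the cloning method and passage number in your methods, and word the conclusion as being about this particular clone. Then go ahead with the eight mice and report take rate and growth curves in the ordinary way.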